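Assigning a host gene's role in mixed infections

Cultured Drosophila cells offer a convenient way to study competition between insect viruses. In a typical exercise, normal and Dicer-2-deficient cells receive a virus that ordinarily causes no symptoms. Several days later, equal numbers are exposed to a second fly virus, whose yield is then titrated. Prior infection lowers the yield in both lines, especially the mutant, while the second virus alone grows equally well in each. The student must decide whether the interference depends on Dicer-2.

These titres cannot decide it. Without RNA interference, a mild virus may wreck cells, and the resulting low yield can conceal lost exclusion. Starting counts miss later injury, and challenge-only controls lack the damaging infection. Follow each line with the first virus alone until harvest, using microscopy and MTT. Report viability, 100 × infected signal / mock signal, beside exclusion, log10(challenge-only titre / pre-infected titre). Until viability proves comparable, even "Dicer-2 is dispensable" is unsupported. This caution rests on limited mosquito-cell evidence, so measure the damage in fly cells directly.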